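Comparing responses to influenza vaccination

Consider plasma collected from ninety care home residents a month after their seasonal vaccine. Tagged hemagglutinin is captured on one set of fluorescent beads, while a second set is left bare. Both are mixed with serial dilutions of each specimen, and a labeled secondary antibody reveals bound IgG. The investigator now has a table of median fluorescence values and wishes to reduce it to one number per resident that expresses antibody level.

Begin by drawing all the curves on the same axes, in their original units. It is tempting to suppose that the antigen fixes one maximum for everybody, but individual plateaus may lie orders of magnitude apart. A reading near the top of its own curve can therefore still distinguish one resident from another.

The customary EC50 locates only the halfway point of each curve. Two curves of identical shape, one peaking at 300 and the other at 30,000, have the same EC50.

When heights vary widely, subtract the bare-bead values and integrate signal against log dilution, using the same limits throughout. Alternatively, take log(antigen-bead signal / bare-bead signal) at one dilution that gives strong, reproducible readings, trying 1/100 first. Reserve EC50 for curves with a common plateau, and dilute further if strong specimens meet at an instrument or bead limit.

This behavior has not been established for every platform, so compare each score with an independent quantitative assay by Spearman correlation. Good agreement justifies ranking the residents, although it does not prove proportionality to concentration.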